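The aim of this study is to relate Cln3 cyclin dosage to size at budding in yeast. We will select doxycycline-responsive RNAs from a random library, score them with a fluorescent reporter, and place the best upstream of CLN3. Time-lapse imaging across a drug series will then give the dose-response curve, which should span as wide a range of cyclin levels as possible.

Switch strength limits our dosage range. Capture-SELEX, our primary selection, gives the most hits, but in one such doxycycline library it overlooks a rare switch about twice as strong as typical hits, likely owing to weak pairing with the capture oligonucleotide.

Before selecting, we will compare retention on separate bead aliquots of two equally loaded, labelled RNAs: a known aptamer with our docking sequence folded internally, and one that captures efficiently. A large deficit will trigger a parallel column selection, with late pools assayed as single clones regardless of average activity. Otherwise, the CLN3 switch will come from an enlarged capture screen.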